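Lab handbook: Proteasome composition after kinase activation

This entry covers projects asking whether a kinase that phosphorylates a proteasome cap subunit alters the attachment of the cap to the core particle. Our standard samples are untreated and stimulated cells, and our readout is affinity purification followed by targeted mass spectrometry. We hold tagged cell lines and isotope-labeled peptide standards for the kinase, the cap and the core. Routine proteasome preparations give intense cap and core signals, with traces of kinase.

1. Purify through the tag on the kinase in both conditions. A proteasome tag collects mostly kinase-free particles, which conceal even drastic remodeling of the rare bound ones.
2. Start with milligrams of protein and process untagged cells alongside, because yields will be near background.
3. Quantify the kinase, its cap substrate and a core subunit, so that you can separate composition from recovery.
4. Compare core/cap and cap/kinase across treatments. Lower core/cap with stable cap/kinase indicates altered composition, whereas a matching decline in cap and core means fewer particles are bound.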